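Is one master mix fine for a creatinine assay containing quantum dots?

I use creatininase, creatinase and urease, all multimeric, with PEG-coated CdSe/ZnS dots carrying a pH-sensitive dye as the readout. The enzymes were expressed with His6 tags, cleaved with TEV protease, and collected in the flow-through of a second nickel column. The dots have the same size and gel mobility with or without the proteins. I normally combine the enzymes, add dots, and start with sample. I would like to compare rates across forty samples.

Rejecting your master mix just because it contains a cascade and quantum dots would add waiting time for no expected gain. The sequence of additions matters when multimeric enzymes grip ZnS through His6 tags and bridge the particles into clusters. There, introducing enzymes in reaction order at 10-minute intervals may outperform a mixture, probably by changing which proteins sit together. Even then the evidence is mixed, and anyone building such clusters should try both ways.

Your tags have been removed, and the unchanged size and mobility agree with the enzymes staying in solution. The dots simply report pH. Freely diffusing enzymes retain no arrangement from the order in which you added them.

Keep the single mix, which also reduces pipetting differences between wells. Dispense equal volumes, add the dots, let the temperature settle, and start with sample. Run creatinine standards and replicates at matched starting pH and buffer capacity. Include sample blanks lacking creatininase to account for existing creatine and urea, then read the corrected slopes against your standard curve.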